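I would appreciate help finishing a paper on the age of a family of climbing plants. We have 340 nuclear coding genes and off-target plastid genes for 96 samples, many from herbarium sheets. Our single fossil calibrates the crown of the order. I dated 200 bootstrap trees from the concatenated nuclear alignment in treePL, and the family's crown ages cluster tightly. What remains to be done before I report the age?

Dates rest on relative branch lengths, which alignment and filtering can change while the topology stays put. Your replicates all share those choices.

Build both codon-aware and nucleotide alignments. Filter each at roughly 15%, 50% and 80% gene recovery per sample, preserving taxa defining both crowns. Keep the calibration fixed and repeat branch-length estimation, smoothing cross-validation and bootstrap dating throughout, treating plastids separately. Headline the resulting sensitivity range, favouring the best-quality version. Ages can shift by half or more, though evidence is limited and yours may not.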